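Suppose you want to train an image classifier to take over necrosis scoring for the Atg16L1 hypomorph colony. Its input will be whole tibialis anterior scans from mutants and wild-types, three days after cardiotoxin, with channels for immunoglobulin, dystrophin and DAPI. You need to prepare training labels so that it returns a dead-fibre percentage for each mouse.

1. Provide unaffected, leaky and necrotic labels. By eye, though not yet by measurement, most mutant fibres outside the lesion contain immunoglobulin, unlike wild-type fibres. They appear to recover, because by day 6 the region is negative and dystrophin is sarcolemmal again.
2. Label positive fibres leaky if they retain normal size, shape and peripheral nuclei without adjacent infiltrate. Label damaged fibres in the infiltrated lesion necrotic. Both have internal dystrophin, so that feature cannot separate them.
3. Annotate blind to limit bias, take thresholds from each group's uninjured controls to allow for background, and export both percentages.
4. Check the leaky region in separate day-6 mice, since one scan cannot reveal fate. Look for full-sized, immunoglobulin-negative fibres with peripheral nuclei and dystrophin rims. Replacement requires more small, centrally nucleated fibres than uninjured mutants carry, confirmed by embryonic myosin.

Is this certain to give correct percentages? No. The scoring procedure's accuracy is unknown, and software inherits errors in its labels. Train with three classes anyway, and pool leaky with necrotic only if day 6 shows replacement.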